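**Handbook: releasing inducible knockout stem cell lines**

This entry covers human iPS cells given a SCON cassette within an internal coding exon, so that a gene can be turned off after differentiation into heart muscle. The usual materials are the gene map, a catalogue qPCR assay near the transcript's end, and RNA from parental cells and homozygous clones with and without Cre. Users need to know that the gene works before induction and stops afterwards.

Quantify the junction between the host exon's downstream piece, B, and the following exon before releasing any clone. The cassette's donor can bypass B by splicing to that exon. This may affect some transcripts before Cre and essentially all afterwards, yet the catalogue assay still counts them. Findings with artificial introns differ, and nobody knows how common this is, so examine every allele.

1. **Place the cassette so that B's length is not a multiple of three.** Confirm that joining the upstream piece to the next exon creates an early stop. An in-frame skip discards the cassette's stops and may leave working protein. Unchanged splice prediction scores offer no assurance.
2. **Run RT-PCR on parental, untreated and Cre-treated cells.** Pair a primer in the preceding exon with primers in several later exons, since one pair can miss an isoform. Skipping shortens the product by B, while retention adds 189 bases before Cre or 55 afterwards. Both can occur together, and a primer inside B cannot see skipping.
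3. **Sequence faint bands as well as strong ones.** A correct full-length product proves only that some normal message exists. Extra bands also present in parental cells suggest native isoforms.
4. **Look for rare retention with a cassette primer.** Include a synthetic positive template to show the reaction works, and reactions without reverse transcriptase to reveal DNA contamination. Products linking the cassette only to B may represent excised RNA.
5. **Compare the B junction with the catalogue target.** This is the key measurement. Report each as 100 × 2^(−ΔΔCt), normalized to a reference gene and parental cells. A lower B value supports skipping. Before Cre, it suggests partial impairment, so supply both parental and Cre-negative controls. After Cre, leftover catalogue signal is compatible with a null if B is absent and the frame shifted.
6. **Confirm protein loss where possible.** RNA measurements alone cannot establish it.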